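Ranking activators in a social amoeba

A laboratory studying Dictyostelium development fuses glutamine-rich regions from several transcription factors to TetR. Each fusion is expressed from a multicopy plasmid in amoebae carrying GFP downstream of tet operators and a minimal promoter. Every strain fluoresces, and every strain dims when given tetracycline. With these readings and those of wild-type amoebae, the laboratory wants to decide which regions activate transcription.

Every strain responds, yet none carries TetR alone. Tetracycline detaches the whole protein, so the shared TetR portion could explain every response. Unfused TetR can drive a reporter in *Plasmodium berghei*; whether it does so here must be measured.

Build single-copy fusion and TetR-only strains with matching locus, promoters, reporter and protein abundance. Using drug-free means, calculate (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator approaches zero. Call a region active only when it significantly exceeds TetR-only across independent experiments.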